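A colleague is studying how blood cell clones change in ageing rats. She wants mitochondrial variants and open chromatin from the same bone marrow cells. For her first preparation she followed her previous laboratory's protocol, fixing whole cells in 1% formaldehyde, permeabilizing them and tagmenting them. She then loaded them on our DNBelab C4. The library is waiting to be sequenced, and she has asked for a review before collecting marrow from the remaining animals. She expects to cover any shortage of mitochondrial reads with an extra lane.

She should change the fixative to cold absolute methanol before using more animals. Formaldehyde works in the 10x protocol but transfers poorly to C4, where mitochondrial DNA (mtDNA) may supply under a fifth of fragments. Methanol can bring that to half or more and improve transcription start site (TSS) enrichment, neither of which an extra lane will do. Crosslinks may obstruct the polymerase inside droplets, and methanol forms none, although this explanation is unproven.

I recommend this preparation, with all spins lasting 5 minutes at 4°C.

1. Suspend washed cells in 1 mL of precooled absolute methanol for 10 minutes on ice.
2. Pellet at 300 × g, resuspend gently in 1 mL of cold PBS, and pellet again.
3. Permeabilize for 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Leave out Tween-20 and digitonin.
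4. Add 1 mL of the same buffer made at pH 7.4 without NP-40. Pellet at 400 × g and wash twice more.
5. Resuspend in PBS with 1% BSA, count with DAPI, and tagment.

The evidence is limited and yield depends on cell type, so she should sequence a small methanol pilot beside her existing library and a standard nuclei preparation at similar depth. Aggregate peaks should closely resemble those from nuclei. A human–mouse mixture should show under 1% mitochondrial contamination and roughly 2% mixed-species droplets.

After aligning to a rat reference with nuclear mtDNA copies masked, she can calculate mapped read pairs per cell as target depth × mitochondrial genome length / (mtDNA fraction × usable bases per pair × nonduplicate fraction). That budget must also leave several thousand unique nuclear fragments per cell. Very rare variants will still need confirmation by an assay more sensitive than Sanger sequencing.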